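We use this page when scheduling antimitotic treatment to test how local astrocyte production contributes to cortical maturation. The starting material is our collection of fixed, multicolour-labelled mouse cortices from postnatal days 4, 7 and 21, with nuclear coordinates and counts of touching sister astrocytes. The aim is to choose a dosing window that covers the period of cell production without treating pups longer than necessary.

1. **Set the window from EdU or Ki67.** At each age, calculate 100 × marker-positive labelled astrocytes / labelled astrocytes scored. Expect substantial division in the first week and almost none by day 21.
2. **Keep touching pairs out of that decision.** Around a fifth of labelled astrocytes are paired at all three ages. Later sisters separate less, so pairs remain as production falls. Dosing until they disappear would prolong treatment needlessly.
3. **Record pairing as anatomy.** Count cells whose sister lies within one nuclear diameter, about 6 µm in three dimensions, as a percentage of labelled astrocytes per mouse. Hold the cutoff constant because it affects the value.
4. **Check separation in untreated pups.** Persistence is inferred from limited fixed material. Give EdU 24 or 48 hours before collection on days 4 and 7. Wider spacing of EdU-positive sisters after 48 hours indicates movement, and narrower spacing on day 7 indicates slowing.
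5. **Stain intermediate ages before fixing the last dose.** Days 7 and 21 are too far apart to locate the end of division.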